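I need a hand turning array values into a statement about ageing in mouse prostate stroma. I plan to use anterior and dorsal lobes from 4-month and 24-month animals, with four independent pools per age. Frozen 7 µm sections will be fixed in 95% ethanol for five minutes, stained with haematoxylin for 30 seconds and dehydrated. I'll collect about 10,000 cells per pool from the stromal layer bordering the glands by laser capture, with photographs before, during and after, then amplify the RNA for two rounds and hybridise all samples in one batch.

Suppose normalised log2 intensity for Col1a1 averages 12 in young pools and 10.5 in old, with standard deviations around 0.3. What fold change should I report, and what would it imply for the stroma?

Let's do the arithmetic first. Old minus young is −1.5 on the log2 scale, so the ratio is about 0.35. With four pools per age and standard deviations of 0.3, the standard error of the difference is about 0.21, giving a 95% interval of roughly twofold to fourfold lower.

Now we ask whether we captured comparable material. The stromal layer is thin, and adjoining epithelium is rich in RNA but poor in Col1a1, so stray epithelium would dilute our signal. To explain the whole difference, though, about 65% of the old RNA would have to be epithelial if the young samples were pure, and more if they weren't. Similar contamination at both ages would largely cancel. Such a large, consistent imbalance is unlikely with capture guided and documented by photographs, and we can check epithelial transcripts such as Krt8 and Cdh1 on the same arrays.

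We should also consider the two amplification rounds, which favour 3′ sequences and can distort abundance. Because we compare the same probe across identically processed samples, most of that bias cancels. It would take consistently poorer RNA in the old pools to mimic this result, and brief ethanol fixation and staining give us little reason to expect that.

We can report that Col1a1 mRNA is about 2.8-fold lower, a reduction of roughly 65%, in periglandular stroma from the anterior and dorsal lobes at 24 months compared with 4 months. That suggests reduced type I collagen production in the aged stroma, whether through lower expression per cell or a smaller share of collagen-producing cells. It doesn't mean there is 65% less collagen, because the deposited protein turns over slowly and would need its own measurement.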